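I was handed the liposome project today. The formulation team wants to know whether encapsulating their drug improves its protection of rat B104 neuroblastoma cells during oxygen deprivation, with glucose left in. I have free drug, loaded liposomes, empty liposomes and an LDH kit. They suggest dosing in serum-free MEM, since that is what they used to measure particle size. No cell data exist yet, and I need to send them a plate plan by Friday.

An LDH signal arises when cells lose membrane integrity, here after running short of ATP. Glycolysis continues without oxygen, so the shortage depends on how much the cells spend. Serum keeps costly protein synthesis running. If I leave it out, the cells may idle through the exposure unharmed, and all three preparations will look alike. My main decision is therefore to dose in full serum, even though it may bind some drug.

I will keep the cultures growing and unstarved in 24-well plates. The day before exposure, I will make fresh MEM with 10% fetal calf serum, 1 mM pyruvate and 2 mM stable glutamine, and leave it under 95% N₂/5% CO₂ for about 15 hours. Each well gets 500 µL, with treatment or vehicle, immediately before hypoxia. I cannot assume a low-serum compromise would work.

Nor can I assume B104 follows the one human line behind this idea. Labs using other cells get mixed results, and some non-neuronal cancer lines suffer more in hypoxia when serum is lowered. My first plates will compare serum with none, under nitrogen and air, at 24, 48 and 72 hours. I want obvious damage with plenty of cells still alive. Crowding or high glucose might postpone it.

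For the readout, I need cell-free blanks of each medium, including liposomes where present. Each condition also needs its own Triton-lysed wells, because cell numbers will diverge. Percent release is then 100 × (sample − blank)/(maximum − blank).

Cycloheximide at 5 µg/mL will be my reference for protection. I will harvest extra wells near 12 hours for ATP per unit protein. Caspase-3 could remain inactive, so I won't use it to judge injury.

If damage is slight, I will look at serum and growth state along with the chamber seals. If either drug preparation protects, I will measure protein synthesis, since slower translation alone could explain the benefit.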